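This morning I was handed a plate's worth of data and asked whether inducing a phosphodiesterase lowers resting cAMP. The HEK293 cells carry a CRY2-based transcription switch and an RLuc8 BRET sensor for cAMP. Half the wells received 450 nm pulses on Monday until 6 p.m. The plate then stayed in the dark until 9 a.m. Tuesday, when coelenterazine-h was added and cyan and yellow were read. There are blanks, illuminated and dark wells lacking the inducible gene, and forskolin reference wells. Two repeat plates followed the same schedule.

Seeing CRY2, blue light, and RLuc8 together makes me check the timing first. Light near 440 nm, delivered while RLuc8 is working on coelenterazine-h, can lower cyan emission and push up the yellow/cyan ratio. It wears off within about two minutes, so it matters when someone stimulates during a recording or immediately before a reading.

Here the light ended fifteen hours before the measurement, and the substrate wasn't in the wells until the next morning. That suppression cannot be in these numbers. The 450 nm induction was fine, and I can treat this as a normal endpoint assay.

1. I'll subtract the mean blank from each channel on each plate and confirm that the sample counts are well above background and below detector saturation.
2. I'll divide corrected yellow by corrected cyan for every well. This largely takes care of differences in cell number and sensor expression.
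3. I'll use the forskolin wells to establish which way this sensor moves when cAMP rises, since many cAMP sensors lose BRET on binding.
4. For wells with the inducible gene, I'll subtract the mean dark ratio from the mean illuminated ratio.
5. I'll calculate the same difference for wells lacking the gene and subtract it from the first. This is the usual allowance for any lasting effect of the induction procedure itself.
6. I'll repeat the calculation for the other plates and report the mean effect with its uncertainty, counting each independently prepared plate as one replicate.

If induction consistently moves the ratio in the opposite direction from forskolin, I'll report that it lowers resting cAMP. I'll give the result in ratio units, because I have no calibration to concentration. Nothing here calls for a different lamp, excluded readings, or a repeat of the experiment.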